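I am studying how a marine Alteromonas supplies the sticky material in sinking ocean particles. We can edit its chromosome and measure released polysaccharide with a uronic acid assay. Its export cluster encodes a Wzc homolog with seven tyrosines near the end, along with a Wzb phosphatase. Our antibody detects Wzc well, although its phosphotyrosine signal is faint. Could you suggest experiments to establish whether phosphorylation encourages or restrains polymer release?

Most people would begin by turning all seven tyrosines into phenylalanines. Unfortunately, their hydroxyls may help link Wzc subunits, and removing them can separate the kinase domains much as phosphorylation does. You could end up studying the opposite of the state you intended.

I would preserve the tail throughout. First, align Wzc to find its Walker A lysine and replace that residue with alanine. This stops catalysis while leaving a protein to support export. Next, delete wzb, both in the parent and in your new mutant.

Run the uronic acid assay on all four strains, correcting for biomass. Phosphorylation restrains release if disabling Wzc increases it and removing Wzb decreases it. Reversed effects mean that it encourages release. The double mutant should follow inactive Wzc if the enzymes oppose each other. Two decreases leave cycling, protein loss and defective nucleotide binding open.

Your faint signal may reflect efficient Wzb, so confirm inactivation by comparing phosphotyrosine between the two deletion strains. Probe total Wzc too. The direction differs among organisms, so assume neither outcome beforehand.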